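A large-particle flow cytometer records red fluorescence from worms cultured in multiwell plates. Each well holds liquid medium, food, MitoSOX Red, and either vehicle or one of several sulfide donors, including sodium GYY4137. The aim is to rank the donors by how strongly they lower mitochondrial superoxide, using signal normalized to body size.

Net signal is roughly proportional to q × u × s, where q is the fraction of probe still working, u is uptake, and s is superoxide. Ranking by brightness therefore requires equal q across wells. A donor that quenches the dye lowers q and can win without changing s. GYY4137 can do this on agar, although the evidence is slight and liquid cultures need their own check.

To expose differences in q, remove the animals and supply superoxide with xanthine and xanthine oxidase. In a fluorometer, determine (dye with donor − donor blank) / (dye with vehicle − vehicle blank) at each working dose and incubation time. Values convincingly below one disqualify co-incubation.

To equalize q, treat without dye, wash three times in M9, and stain every group briefly in the same donor-free mixture in darkness. Allow an hour of gut clearance before cytometry. Pilot this sequence, and test carryover by adding donor to controls just before washing.

Because u and internalized donor remain uncontrolled, measure membrane potential and verify leading donors with a genetically encoded sensor.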